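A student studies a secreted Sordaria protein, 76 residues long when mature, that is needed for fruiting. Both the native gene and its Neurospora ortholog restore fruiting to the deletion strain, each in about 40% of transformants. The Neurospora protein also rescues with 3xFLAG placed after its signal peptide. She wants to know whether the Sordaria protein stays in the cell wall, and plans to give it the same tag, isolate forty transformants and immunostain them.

**Question 1. What do her results predict about the new fusion?**

They predict much less than she is counting on. Rescue by both genes shows that the proteins share a function. Tolerating a tag may depend on terminal packing, surface charge and processing, which can diverge while function is conserved. Here 3xFLAG adds about 22 mostly charged residues to 76. It could leave the Sordaria protein wholly inactive, especially if important residues lie near the insertion, and then all forty transformants would fail together. Evidence on how often this happens is thin, so she must test her own fusion.

**Question 2. What should she build and measure first?**

She should spread her effort across constructs. Alongside the planned fusion, she should make one with a single Strep tag and one tagged at the C-terminus, while maintaining the working Neurospora fusion.

If a fraction p of untagged transformants rescues, n = ln(0.05)/ln(1 − p), rounded up, gives a 95% chance of at least one rescuer for an equally active fusion. With p = 0.4, she needs six per construct.

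She should count their fruiting bodies beside wild type, the deletion strain and the untagged complement, and check secretion and size by western blot. She can scale up whatever rescues. If several transformants secrete intact protein without rescuing, she should change the construct.

**Question 3. Suppose the Sordaria fusions stain the wall, but none rescues. How can she answer her question?**

An inactive protein can still reach the correct compartment, so staining does not validate those fusions. She should image the functional Neurospora fusion and report it as a surrogate. She should then locate the untagged Sordaria protein by blotting medium, wall and intracellular fractions, with compartment markers and a cytosolic control for cell rupture. An antibody that recognizes only denatured protein is sufficient for this.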